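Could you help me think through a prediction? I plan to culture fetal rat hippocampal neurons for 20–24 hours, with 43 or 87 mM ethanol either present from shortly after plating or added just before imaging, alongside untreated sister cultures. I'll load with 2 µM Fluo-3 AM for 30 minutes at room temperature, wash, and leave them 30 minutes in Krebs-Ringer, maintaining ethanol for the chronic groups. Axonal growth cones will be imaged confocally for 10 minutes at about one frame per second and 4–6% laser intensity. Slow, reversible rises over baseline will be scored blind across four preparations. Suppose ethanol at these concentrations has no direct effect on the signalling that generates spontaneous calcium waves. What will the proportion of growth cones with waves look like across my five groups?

With a direct effect on wave generation excluded, a difference between groups would require ethanol or its handling to change which growth cones are sampled, how readily waves are detected, or whether artefacts are scored as waves.

Sampling is worth considering because a day in ethanol can alter the timing of axon formation and the shape of growth cones. However, the denominator consists of growth cones on identifiable axons, so slower polarization would mainly change how many eligible cells are available. Shifting the proportion would require strong selection for cells with unusual wave activity, and nothing given suggests that.

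Detection could differ because the chronic groups encounter ethanol during dye handling, and Fluo-3 brightness depends on loading, retention and growth cone thickness. Scoring rises against each cone's own baseline largely removes those differences. Ethanol would have to push the signal close to the noise floor, or increase loading enough to buffer the waves. Neither is likely at roughly 0.25–0.5% ethanol by volume, with a modest 2 µM load and equal time for de-esterification.

Finally, about 600 scans could cause bleaching or light-induced calcium rises, and the laser percentage alone does not specify the dose. Bleaching generally produces a decline, however, and injury tends to produce a sustained rise, so neither fits the slow, reversible criterion well. All five groups also receive the same illumination, and a spurious treatment effect would require ethanol to change light sensitivity substantially, which is unlikely at these concentrations.

The proportion of growth cones with waves should therefore be about the same in the untreated, both acute and both chronic groups, with sampling scatter but no consistent trend with dose or duration. The absolute proportion cannot be predicted from these details, since it depends on how often the growth cones produce a wave within a ten-minute window.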